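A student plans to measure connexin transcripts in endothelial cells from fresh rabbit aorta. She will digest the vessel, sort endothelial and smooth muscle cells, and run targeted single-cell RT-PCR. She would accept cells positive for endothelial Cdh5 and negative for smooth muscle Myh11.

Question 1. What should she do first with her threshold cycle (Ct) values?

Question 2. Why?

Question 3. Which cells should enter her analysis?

Answer 1. Plot Myh11 Ct in Cdh5-positive cells beside smooth muscle from that digest.

Answer 2. Fresh mouse aortic endothelium is weakly Myh11-positive throughout in this assay. Should rabbits share that trait, her rule would discard everything she wants.

Answer 3. If most lack Myh11, she keeps her rule. Cells overlapping muscle are ambiguous. If most are weakly positive and clearly separated, she first tries a cutoff midway between the median Cts, within the gap. She keeps cells with higher Ct or no signal once further markers of both lineages support endothelial identity.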